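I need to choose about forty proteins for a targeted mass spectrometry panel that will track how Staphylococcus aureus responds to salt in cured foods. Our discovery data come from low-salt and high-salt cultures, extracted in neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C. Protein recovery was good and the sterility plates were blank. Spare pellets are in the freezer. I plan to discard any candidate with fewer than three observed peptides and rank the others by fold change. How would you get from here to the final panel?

Repeat the discovery measurement with bead-beaten cells before discarding any candidates. In S. aureus, your TFA protocol may reveal only about a third of the peptides that bead-beating would. Your three-peptide rule would then reject useful proteins because of how they were extracted. Blank plates and good recovery cannot exclude this.

Prepare the cells as follows.

1. Resuspend about 2 OD units in 500 µL of 2% SDS, splitting larger pellets, and heat at 95 °C for 10 minutes.
2. Add 0.1 mm silica beads and beat three times for 45 seconds at 6.5 m/s, with 90-second pauses. This step matters much more than the buffer.
3. Spin at 10,000 × g for 5 minutes and collect the supernatant. Confirm inactivation separately for this new procedure.
4. Bind 20 µg of protein to 150 µg of magnetic SP3 beads in 70% ethanol. Wash three times with 80% ethanol and once with acetonitrile.
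5. Reduce, alkylate and digest overnight at 37 °C with trypsin at 1:50.

The size of the TFA loss is poorly established across strains and growth conditions, so measure it before using up your spares. Divide one fresh culture into three TFA and three bead-beaten preparations. Run equal peptide loads with identical acquisition, and turn off match-between-runs so that transferred identifications cannot fill the gaps. Compare fully cleaved peptides, quantitative precision and coverage, which is the number of proteins with at least two peptides divided by the number of protein-coding genes.

If TFA proves comparable, your existing data can stand. Otherwise, process the spares from both salt conditions by bead-beating and recalculate the fold changes. Avoid simply making the acid hotter, since more than 2 minutes at 85 °C causes substantial hydrolysis.

Finally, apply your filter, rank the reproducible changes, and select unique, fully cleaved peptides for each target. Use the same lysis method when you run the panel.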